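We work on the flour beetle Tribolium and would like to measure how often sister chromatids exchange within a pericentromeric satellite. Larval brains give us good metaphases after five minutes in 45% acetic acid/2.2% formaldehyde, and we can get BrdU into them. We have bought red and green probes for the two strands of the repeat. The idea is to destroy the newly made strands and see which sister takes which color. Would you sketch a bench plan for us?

The most important change is to replace your fixative with **13% acetic acid/4% formaldehyde**. Five minutes in 45% acid can be enough to make probes bind regardless of BrdU. The acid probably introduces breaks from which exonuclease III digests either strand. Your metaphases would still look good, but stray color could pass for exchanges or disguise them.

For each milliliter, add 130 µL glacial acetic acid and 250 µL 16% formaldehyde to 620 µL water. Keep 1 mM EDTA in solutions throughout, leaving it out of the digestion and the preceding rinse because the enzyme needs magnesium.

1. Give BrdU for a single S phase, timed to the cell cycle of your larval brains. Reserve some larvae without it.
2. Swell the brains for 5–10 minutes in 0.5% sodium citrate.
3. Transfer them to the new fixative for 4–5 minutes.
4. Squash them, freeze the slides in liquid nitrogen, pop off the coverslips, dehydrate in ethanol and air-dry.
5. Rehydrate and incubate with RNase A at 37°C for 15 minutes. Postfix with 4% formaldehyde/PBS, dehydrate and dry.
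6. Apply Hoechst 33258 at 0.5 µg/mL for 15 minutes, then expose to 5,400 J/m² of 365 nm light.
7. Rinse and add exonuclease III at 3 U/µL for 15 minutes at 37°C.
8. Wash, soak in 50% formamide/2× SSC at room temperature for 10 minutes, and pass through cold ethanol.
9. Denature and chill the probes, then hybridize at 37°C for 16 hours. Never heat-denature the slides.

These conditions come from hands-on work with fly testis rDNA, so treat 13% as a starting point for beetles. Put the reserved larvae through the whole procedure, including UV and digestion. If their satellite lights up, step the acid down until it stays dark and you can still read the spreads. Begin counting once that control passes and labeled chromosomes without exchange show one red sister and one green.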